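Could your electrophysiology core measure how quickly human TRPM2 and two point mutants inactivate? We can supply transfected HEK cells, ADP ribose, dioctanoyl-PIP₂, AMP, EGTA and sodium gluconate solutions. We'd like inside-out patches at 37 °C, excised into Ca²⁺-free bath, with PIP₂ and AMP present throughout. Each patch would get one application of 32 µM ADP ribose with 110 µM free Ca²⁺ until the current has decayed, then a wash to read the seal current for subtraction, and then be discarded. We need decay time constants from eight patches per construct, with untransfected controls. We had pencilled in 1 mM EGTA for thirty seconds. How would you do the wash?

At excision, the channels face PIP₂ and AMP but neither of their activators, so the patch should be quiet. Then ADP ribose and Ca²⁺ arrive, the current rises, and it decays with both still present. The time constant has therefore been recorded before the wash begins.

What else has responded to that calcium? HEK cells can carry Ca²⁺-activated chloride and TRPM4-like currents, which would vanish in EGTA and so escape subtraction. But gluconate leaves little permeant anion, AMP inhibits TRPM4, and the untransfected patches will show whatever survives. There is little reason to build a separate calcium-containing wash around them.

Now the EGTA reaches the membrane. Gluconate holds some calcium beyond the stated 110 µM, but a flowing solution carries that reservoir away, and 1 mM EGTA readily captures the traces. Any TRPM2 channels still active lose both required ligands. Even if a mutant releases ADP ribose slowly, calcium removal should close it, and thirty seconds is generous for an exposed membrane face at 37 °C.

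Could calcium linger in a rounded-up patch, or could the channels fail to recover? A sealed vesicle would already have compromised the activation, and a longer wash would not rescue that recording. Recovery is irrelevant because the patch never receives a second application.

The seal itself may loosen somewhat in warm, calcium-free solution, which argues against prolonging the wash. Yet a small error in the leak reading shifts the whole trace by a constant, leaving the time constant unchanged in an exponential fit with a free offset. The record before activation also supplies a calcium-free comparison at no extra cost.

We would do the wash as you pencilled it in: thirty seconds of continuous perfusion with 1 mM EGTA in sodium gluconate, without ADP ribose or added calcium, keeping PIP₂, AMP, voltage and temperature unchanged. We would read the seal current from the final few seconds and discard the patch.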